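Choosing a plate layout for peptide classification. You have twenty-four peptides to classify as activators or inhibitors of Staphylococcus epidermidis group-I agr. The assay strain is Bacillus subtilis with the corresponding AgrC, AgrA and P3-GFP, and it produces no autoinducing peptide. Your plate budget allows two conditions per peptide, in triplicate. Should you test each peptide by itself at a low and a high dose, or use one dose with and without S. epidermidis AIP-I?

Use one dose with and without AIP-I. In this receiver, most native inhibitors look inactive by themselves, and some raise GFP. A second dose of the lone peptide still cannot show whether it blocks the natural signal. Competition reveals inhibitors of both kinds.

Grow the cells in tryptic soy broth with 0.01% xylose. Add 1 µM candidate, with or without 200 nM AIP-I, and read at 24 hours. Before committing the peptides, compare uninduced cells, induced cells, and induced cells given AIP-I. The complete S. epidermidis setup should give more than thirtyfold activation, so reproduce its constructs and conditions together before changing any part. Other setups can be much tighter, with the S. aureus receiver giving about twofold at 1% xylose.

Score lone peptides against induced background, and mixtures against AIP-I alone. A lower signal in the mixture marks an inhibitor in this assay, possibly a partial agonist if it also activates alone. True agonists still activate. Confirm key hits in an S. epidermidis reporter, including every peptide you intend to call a native activator.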